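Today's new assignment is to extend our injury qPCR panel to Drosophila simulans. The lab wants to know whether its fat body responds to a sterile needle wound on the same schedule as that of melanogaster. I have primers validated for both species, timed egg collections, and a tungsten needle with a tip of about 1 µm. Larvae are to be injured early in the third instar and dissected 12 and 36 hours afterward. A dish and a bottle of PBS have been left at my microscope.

What I need most is an undamaged fat body in a living animal. Melanogaster larvae pierced in buffer tend to push out gut and fat body because their contents are under pressure, and I should allow for that in so close a relative. Mineral oil keeps the organs in, so the PBS will be for rinsing.

I'll stack about eight sheets of parafilm, add 50 µL of oil, submerge the larvae and make one lateral puncture in abdominal segment 7 or 8. Wounded and unwounded animals alike will then stay in oil on ice for ten minutes before getting fresh food. Anything with escaped tissue gets discarded, and a wounded larva only counts at dissection if it bears a melanized clot.

The case for oil is informal experience, and I can't assume it carries over to simulans. I'll confirm staging in each species, then try both media, scoring protrusion after chilling and survival the following morning. Unequal organ damage could otherwise pass for a species difference in gene expression.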